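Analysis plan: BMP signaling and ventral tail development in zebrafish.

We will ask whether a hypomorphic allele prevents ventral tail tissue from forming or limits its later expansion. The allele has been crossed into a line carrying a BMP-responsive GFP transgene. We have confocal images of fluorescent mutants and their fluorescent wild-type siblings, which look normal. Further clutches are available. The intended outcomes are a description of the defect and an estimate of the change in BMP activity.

Both primary outcomes will come from embryos lacking the transgene. A reporter tolerated by wild-type fish could worsen a hypomorph enough to make reduced tissue appear absent, so the existing images are insufficient. The frequency of such interactions is unknown, and we will test this line directly.

1. We will cross allele carriers, one also hemizygous for the reporter, and raise the offspring at one temperature. Genotyping will identify wild types and homozygous mutants, each with and without the transgene.

2. We will score the presence and area of ventral tail tissue in brightfield at matched early and late stages, blind to genotype.

3. We will estimate the interaction, with a confidence interval, as (mutant minus wild type, with reporter) minus (mutant minus wild type, without reporter). A clear departure from zero will mark the reporter chromosome as a modifier, without establishing a mechanism.

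4. We will measure signaling by phospho-Smad1/5 staining in nontransgenic embryos.

GFP measurements will be included only if both mutant groups are similarly affected and their defect has room to worsen.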